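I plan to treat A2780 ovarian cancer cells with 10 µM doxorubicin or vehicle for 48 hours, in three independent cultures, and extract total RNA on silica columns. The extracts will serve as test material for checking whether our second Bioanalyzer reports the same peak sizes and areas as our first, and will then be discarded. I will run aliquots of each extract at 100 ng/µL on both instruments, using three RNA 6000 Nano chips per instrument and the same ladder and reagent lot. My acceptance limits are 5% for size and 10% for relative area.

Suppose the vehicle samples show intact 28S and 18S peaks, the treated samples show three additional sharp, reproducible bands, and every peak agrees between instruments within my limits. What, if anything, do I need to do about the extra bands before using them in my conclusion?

The extra bands appear only after doxorubicin, recur across independent cultures and are sharp. Cleavage of rRNA in stressed or dying cells is a plausible source after 48 hours at 10 µM, though the traces alone don't establish that. My conclusion, however, is about whether two instruments report the same thing from the same material. For that, a band needs to be stable between aliquots and measurable, and its identity doesn't enter into the calculation.

Could the bands be something that undermines the comparison? An electrical spike or a chip defect would not recur at the same positions across six chips and two machines while sparing the vehicle samples. The shared ladder and reagents could carry a common fault, but contamination there should not follow treatment. A ladder error would shift sizes on both instruments alike, which matters for absolute accuracy, and I am only claiming agreement.

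Doxorubicin binds nucleic acids and fluoresces, so carryover crosses my mind too. I expect the columns to remove most of it, and any remainder that altered staining or migration would be present in both aliquots. The same goes for fragments produced during extraction. Continuing degradation or variable folding could make the aliquots differ, but that would tend to create disagreement, and every peak has met my limits of 5% for size and 10% for relative area.

If anything, the bands make the test more useful, because they give me three more positions at which to compare sizing and integration than intact RNA would. Identifying them would matter if I were making a claim about how doxorubicin acts or using the RNA downstream, but these extracts are being discarded.

I am confident that nothing further is needed. I will include the bands as three unassigned peaks in the treated samples and conclude that the second Bioanalyzer agrees with the first within my limits, over the peaks tested, on RNA 6000 Nano chips at 100 ng/µL.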